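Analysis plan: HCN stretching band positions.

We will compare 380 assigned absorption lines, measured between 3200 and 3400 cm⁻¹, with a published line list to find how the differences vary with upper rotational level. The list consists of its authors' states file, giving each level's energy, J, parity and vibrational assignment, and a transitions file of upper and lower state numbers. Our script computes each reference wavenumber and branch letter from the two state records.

We will join the tables directly on full quantum numbers. Branch labels need auditing when a compiled database stores them separately from positions, because a wrong letter can then attach the wrong upper J to a correct wavenumber. Here the letter and the wavenumber come from the same two state records, so they cannot disagree in that way, and no relabelling stage is needed. We will apply no wavenumber window, plot observed minus reference position against upper J for each band, and list unmatched lines separately.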